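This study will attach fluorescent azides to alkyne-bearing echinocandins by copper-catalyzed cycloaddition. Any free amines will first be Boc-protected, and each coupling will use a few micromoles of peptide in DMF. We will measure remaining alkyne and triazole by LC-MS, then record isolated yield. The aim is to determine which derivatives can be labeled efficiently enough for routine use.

All first attempts will contain 2,2′-bipyridine, because protection alone does not ensure coupling. Boc-protected propargyl caspofungin can go from no product with fluorescein azide to good yield when this ligand is added; extension to other pairs is unproven. Reactions will use 8 mM alkyne and two equivalents of azide, with tentative loadings of 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate. As findings vary across laboratories, each will have a miniature counterpart omitting only bipyridine. We will compare conversion at four hours and retain the ligand wherever it helps.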